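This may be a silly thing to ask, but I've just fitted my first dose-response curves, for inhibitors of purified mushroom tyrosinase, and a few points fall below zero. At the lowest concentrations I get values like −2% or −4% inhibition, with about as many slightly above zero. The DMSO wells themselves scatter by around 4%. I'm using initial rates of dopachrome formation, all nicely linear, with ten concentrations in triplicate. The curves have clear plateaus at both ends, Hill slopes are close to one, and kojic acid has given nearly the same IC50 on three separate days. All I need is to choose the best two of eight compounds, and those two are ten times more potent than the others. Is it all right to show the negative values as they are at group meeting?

Yes, show them exactly as they are. When true inhibition is near zero, about half the measurements should fall below it, and −2% or −4% is within the scatter of your DMSO wells. Setting them to zero or dropping them would bias the fit.

Let the y-axis run to about −10%, plot the means with standard deviations, and mention that the controls vary by around 4%. With clear plateaus, a reproducible kojic acid IC50 and a tenfold lead, you can pick your two compounds with confidence.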